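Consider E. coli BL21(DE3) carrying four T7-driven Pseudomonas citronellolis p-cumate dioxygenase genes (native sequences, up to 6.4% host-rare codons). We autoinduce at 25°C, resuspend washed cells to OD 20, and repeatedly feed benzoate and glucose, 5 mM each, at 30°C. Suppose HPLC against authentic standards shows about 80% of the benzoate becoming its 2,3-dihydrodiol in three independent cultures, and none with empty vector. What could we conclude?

Let's start with what has to work. We need the large and small oxygenase subunits, a ferredoxin and a reductase to deliver electrons from NADH and put both atoms of oxygen onto the ring. Glucose regenerates the NADH. Benzoate is p-cumate without its isopropyl group, so attack at the 2,3 positions is chemically reasonable.

We might worry about the native sequences, since rare codons can slow translation and leave one component in short supply. But 6.4% at worst is a modest burden, and to overturn our reading it would have to prevent useful amounts of enzyme from forming. Converting about 80% of the benzoate shows that it hasn't. Expression could still limit the rate, as could oxygen transfer at OD 20, but neither would create false product.

Could the host be doing the chemistry? BL21(DE3) isn't expected to dihydroxylate benzoate appreciably, and our empty-vector cells make none of the diol. Host proteins might help with electron transfer, so we haven't shown that each of the four genes is indispensable, but the activity clearly depends on the construct.

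Could we have the wrong peak? The obvious alternatives are the 1,2-dihydrodiol made by ordinary benzoate dioxygenases and the hydroxybenzoates formed by dehydration. These are chemically distinct compounds that should differ in retention or UV absorption, and we have authentic standards. Any dehydration during handling would also lower our measured yield.

So we can conclude that the native genes give a functional dioxygenase system in E. coli, that it accepts benzoate, and that resting cells reproducibly convert about 80% of it to the 2,3-dihydrodiol under these conditions, without codon optimisation. We expect the cis diol from this enzyme class, although ordinary HPLC doesn't establish its absolute configuration or enantiomeric purity.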